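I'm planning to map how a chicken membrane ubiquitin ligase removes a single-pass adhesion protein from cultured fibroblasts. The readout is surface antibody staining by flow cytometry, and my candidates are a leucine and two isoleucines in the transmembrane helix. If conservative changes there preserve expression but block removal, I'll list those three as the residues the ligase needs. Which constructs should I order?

Order a version whose entire transmembrane segment is polyvaline of the same length, with the flanks untouched. Even conservative substitutions can block a ligase that works without the original side chains, so your three mutants cannot establish need.

Stain the replacement, wild type and one resistant mutant, with and without ligase. If the replacement expresses poorly, switch scaffolds. If it is still removed, do not list your residues as needed. If it reaches the surface and stays there, verify that another ligase can remove it, then put your candidates back and look for rescue.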